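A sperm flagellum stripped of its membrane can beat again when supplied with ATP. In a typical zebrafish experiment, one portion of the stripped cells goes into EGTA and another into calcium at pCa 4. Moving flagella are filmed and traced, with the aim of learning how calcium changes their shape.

Among N cells, only N × p yield waveforms, where p is the fraction beating steadily. A comparison needs both conditions, so the smaller p limits it. Increasing ATP raises frequency but lowers p, most sharply in calcium, where p can reach zero around 150–200 µM. Optimizing speed in EGTA therefore maximizes the wrong quantity.

Instead, measure p at 50, 100, 150 and 200 µM ATP in both conditions, with 50 µM ADP to narrow the frequency spread. Use everywhere the concentration that maximizes p in calcium. The cutoff is thinly documented, so remeasure for each buffer or species.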